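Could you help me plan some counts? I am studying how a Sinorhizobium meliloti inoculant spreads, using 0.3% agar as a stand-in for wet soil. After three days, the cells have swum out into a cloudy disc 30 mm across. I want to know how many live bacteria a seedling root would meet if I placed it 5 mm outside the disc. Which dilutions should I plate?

Most people would assign the visible edge 10⁷–10⁸ cells/ml, assume a steep exponential decline, and plate for about 10⁵ CFU/ml. That risks uncountable drops, because thin, hazy agar hides cells and swimmers may travel ahead of visible growth. Around Bradyrhizobium, expect about 10⁷ CFU/ml at 4 mm out, 100 times that estimate. The figure is from one strain, so measure your species afresh.

Run a pilot transect that includes 5 mm and extends far enough to reach the detection limit. Sample from the outside inward, using an uninoculated plate as your blank.

Add 100 µl of agar to 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, extending to 10⁻⁸ for cloudy agar. Divide the mean colony count by the product of 0.02 ml and the total dilution, including the first tenfold step.

If the clear agar counts high, look there for fluorescently tagged cells before blaming carryover. Your root may be entering well-populated territory.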